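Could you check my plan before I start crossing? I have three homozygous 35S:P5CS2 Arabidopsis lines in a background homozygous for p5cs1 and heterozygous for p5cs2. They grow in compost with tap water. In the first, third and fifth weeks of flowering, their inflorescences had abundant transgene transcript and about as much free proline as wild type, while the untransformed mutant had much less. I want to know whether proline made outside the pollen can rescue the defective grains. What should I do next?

Keep your present watering and go ahead. This test can mislead when 35S-driven P5CS fades around flowering and floral proline drops to the mutant level, in which case mild salt watering can restore the supply. Your inflorescences retain both transcript and proline through the fifth week, so salt is unnecessary.

Grow wild type, untransformed mutant and the three lines side by side, and use flowers from the period you have sampled. Score aberrant pollen on coded slides from several plants per line. Then pollinate emasculated wild-type flowers and genotype the offspring for the p5cs2 allele, since a normal-looking grain may still be infertile. Without rescue, expect nearly half the pollen to be aberrant and almost no transmission. Full rescue gives almost entirely normal pollen and 50% transmission.

If possible, measure proline separately in stage 9–10 anthers and pollen, because proline in a flower need not reach the grains. Use pollen-specific expression as a positive control, and include a tapetum driver before extending a negative result to all surrounding tissues.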